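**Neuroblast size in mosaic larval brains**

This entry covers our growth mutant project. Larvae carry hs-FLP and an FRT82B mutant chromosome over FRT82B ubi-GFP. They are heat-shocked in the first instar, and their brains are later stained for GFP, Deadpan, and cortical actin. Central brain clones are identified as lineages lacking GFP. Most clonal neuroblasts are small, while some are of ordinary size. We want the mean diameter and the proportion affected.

1. Score the GFP-negative lineages as mutant, including those of ordinary size. Extra genotyping is needed in the central brain when labeling depends on loss of GAL80, because neuroblasts can heritably silence tub-GAL80 and light up while still heterozygous. This cross contains no GAL80. Clones are recognized by loss of a directly expressed marker on the wild-type arm, which already reports genotype independently of GAL4, so standard scoring applies.

2. Confirm that neighboring cells at the same depth are clearly GFP-positive. This routine check keeps poor antibody penetration or dim deep sections from being read as marker loss.

3. Locate the neuroblast in each clone using Deadpan, and record the lineage type and position. Neuroblasts naturally differ in size, so comparisons should involve similar lineages.

4. Prepare control clones with a wild-type FRT82B chromosome over the same ubi-GFP chromosome. Use the same heat shock, food, temperature, and dissection age, because these affect growth or the time available for a defect to develop.

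5. Code the image files, then measure each neuroblast at its widest plane using the actin outline. Average the long and short axes. Coding keeps expectations from influencing where the boundary is drawn.

6. Define a small neuroblast from the control distribution, using a rule fixed in advance. A cutoff chosen after viewing the mutants can exaggerate the effect.

7. Report the mean diameter and the proportion affected as measured, with the numbers of clones and brains. Obtain intervals by resampling brains, since clones from one animal are not independent. No adjustment for GAL80 background belongs in this calculation.

8. Follow up the ordinary-sized neuroblasts as a biological observation. Inherited protein, differences among lineages, and redundancy are all reasonable candidates. Staining for the gene product is a useful next experiment, because it can reveal protein left over from before recombination.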